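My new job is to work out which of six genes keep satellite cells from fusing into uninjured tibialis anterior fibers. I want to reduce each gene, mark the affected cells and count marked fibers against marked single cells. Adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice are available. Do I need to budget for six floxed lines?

Perhaps not. Despite its preference for dividing cells, RCAS given by tail vein reaches enough TVA-bearing satellite cells here to score knockdowns. Labs get differing results, so I need a pilot.

I'll give a few mice with and without TVA three daily doses of concentrated, titered scrambled-shRNA/mCherry RCASBP(A), beginning three days after tamoxifen. EdU will run throughout dosing and several days beyond, with harvest three weeks after dosing ends.

For candidates, I'll confirm depletion and read the fiber ratio alongside the MyoD+ fraction, against titer-matched scrambled virus, since losing single cells also raises the ratio. A fusion claim needs an early harvest too. Fibers are only anecdotally unlabeled at about three days, and dark fibers argue against direct infection only if satellite cells already glow.

Why does this virus label resting muscle at all? Nobody knows for certain. It may enter quiescent cells, or catch occasional dividers that settle again.

I'll screen if pilot Pax7+ labeling is scorable, TVA-dependent and mostly EdU-negative. Failing that, I'll budget for knockouts.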